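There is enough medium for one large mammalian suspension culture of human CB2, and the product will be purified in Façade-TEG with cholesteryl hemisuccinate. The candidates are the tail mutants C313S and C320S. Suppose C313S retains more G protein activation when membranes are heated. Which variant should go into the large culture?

Activity after heating equals starting activity times the surviving fraction, so f = A(t)/A(0). Dividing removes expression level, but f still depends on the receptor's surroundings. C313S, lacking the palmitoylated cysteine, survives normally in membranes and poorly in this detergent. C320S survives worse in membranes, yet almost matches wild type once purified.

The deciding fraction must therefore come from detergent. Purify small batches of both mutants and wild type, hold them at 42 °C with 10 μM CP-55,940, withdraw timed aliquots onto ice, and assay G protein activation. Scale up the mutant whose f falls most slowly.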